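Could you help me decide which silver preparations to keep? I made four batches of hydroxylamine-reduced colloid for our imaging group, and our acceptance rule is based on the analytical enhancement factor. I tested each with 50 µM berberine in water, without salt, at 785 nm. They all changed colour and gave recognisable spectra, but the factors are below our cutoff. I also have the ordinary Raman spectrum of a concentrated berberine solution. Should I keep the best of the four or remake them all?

Retest all four at 1 µM berberine before discarding anything. When berberine does the aggregating, the signal is greatest around that level, several times lower across 10-100 µM, and lost at 0.1 µM. Your colour change proves little, because an overdose produces aggregates too.

1. Mix one volume of 20 µM berberine with nineteen volumes of unused colloid. Read immediately, keeping the timing identical.
2. Bracket this with 0.1, 0.5, 5 and 10 µM, since the optimum rests on limited evidence and your batches may differ. Use the strongest extinction band near 700 nm as a guide. A coverage calculation is too uncertain to help.
3. Integrate 1242-1308 cm⁻¹ and calculate (I_SERS/c_SERS)/(I_Raman/c_Raman), with matched acquisition settings.
4. Rank the batches at one common concentration near the peak. Take repeats, and treat differences of 5-10% as ordinary scatter.

The formula counts every molecule you added, whether adsorbed or not. Your test therefore divided a severalfold weaker signal by a fiftyfold larger concentration, which could depress the factor a hundredfold or more. Check which concentration your cutoff assumes before applying it.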